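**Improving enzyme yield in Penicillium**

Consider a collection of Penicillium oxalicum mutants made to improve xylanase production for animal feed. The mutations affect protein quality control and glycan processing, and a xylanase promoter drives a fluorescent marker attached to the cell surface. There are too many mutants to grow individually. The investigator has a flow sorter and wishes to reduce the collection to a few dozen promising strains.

A screen can reveal an improvement only while the altered process limits output. Young germlings are convenient because they pass through the nozzle, and they can reveal changes in transcription. Quality control and glycan processing, however, probably become limiting later, when the fungus has grown into an unsortable mycelium.

Protoplasts resolve this conflict. First, chart xylanase secretion in the parent and find where it rises strongly, trying three days as an initial estimate. Induce both parent and collection for that long, then digest their walls in osmotically protective buffer. Filter the suspensions, maintain about 1 M sorbitol and sort at low pressure. Deposit cells exceeding the parental fluorescence into stabilized regeneration medium, allowing for most to die.

Although one might expect a surface marker to vanish with the wall, sufficient signal remains in Trichoderma reesei. Experience even there is narrow, and the role of timing is a hypothesis. In Penicillium, verify fluorescence against reporter-free protoplasts, then compare the secreted activity of selected strains with that of unselected mutants and the parent.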